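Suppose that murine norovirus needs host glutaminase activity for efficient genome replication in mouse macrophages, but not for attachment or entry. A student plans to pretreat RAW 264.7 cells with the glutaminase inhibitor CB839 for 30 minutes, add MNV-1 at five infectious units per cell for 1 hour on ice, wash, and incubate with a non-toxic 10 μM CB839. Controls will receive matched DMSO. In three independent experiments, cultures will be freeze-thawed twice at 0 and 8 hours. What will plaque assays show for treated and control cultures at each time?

RAW 264.7 is a transformed line, and such cells often consume more glutamine than primary macrophages do. That could affect how closely the size of the response carries over to primary cells. To change this prediction, however, the line would have to bypass the need for glutaminase, and a heavy reliance on glutamine points the other way. The requirement in macrophages is given, and both groups use the same cells, so the straightforward expectation holds.

At 0 hours, treated and control cultures will have similar, low titres. Virus attaches on ice but does not replicate, and washing removes most of the unbound inoculum. The plaques therefore represent bound input virus, and attachment does not require glutaminase.

After warming, virus will enter both sets of cells equally well. By 8 hours, the DMSO controls will be well into one round of replication, and their titres should have risen substantially, roughly by one to three logs. With CB839 present throughout, genome replication will be inefficient and fewer infectious particles will be assembled. The dose is non-toxic, and freeze-thawing recovers intracellular as well as released virus, so the difference will reflect reduced production.

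The assays should thus show matching titres at 0 hours and clearly lower titres in treated cultures than in controls at 8 hours. Treated titres may still rise above their starting level, with the size of the gap depending on how completely replication is suppressed.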